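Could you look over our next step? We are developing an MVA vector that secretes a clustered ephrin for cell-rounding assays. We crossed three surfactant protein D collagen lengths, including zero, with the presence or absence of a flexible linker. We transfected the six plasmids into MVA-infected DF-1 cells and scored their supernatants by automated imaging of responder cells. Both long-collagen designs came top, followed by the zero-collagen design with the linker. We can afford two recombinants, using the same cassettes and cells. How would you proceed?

Most people would build the top two, but yours share a feature that could sink both. Collagen-containing fusions can win a transfection screen and then express poorly from the viral genome, despite unchanged cassettes and cells. Imaging cannot foresee that, however precise the scores. This has been seen with just one partner in Copenhagen vaccinia, so treat it as an untested possibility in MVA and check it directly.

1. Spend your two builds on the best long-collagen design and the zero-collagen linker design, and start them together. This choice matters most.
2. Verify their sequences, titre the stocks, and infect DF-1 cells in parallel at matching multiplicity and harvest time.
3. Image dilution series of these supernatants and your original ones. Score the dilution giving a fixed, submaximal fraction of rounded cells, and see whether the order holds.
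4. Run a reducing immunoblot for the ephrin. Little protein points to yield, whereas plenty of protein with little rounding suggests function or assembly.
5. Advance the recombinant that reliably delivers more activity per millilitre, after confirming that it replicates like empty MVA.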